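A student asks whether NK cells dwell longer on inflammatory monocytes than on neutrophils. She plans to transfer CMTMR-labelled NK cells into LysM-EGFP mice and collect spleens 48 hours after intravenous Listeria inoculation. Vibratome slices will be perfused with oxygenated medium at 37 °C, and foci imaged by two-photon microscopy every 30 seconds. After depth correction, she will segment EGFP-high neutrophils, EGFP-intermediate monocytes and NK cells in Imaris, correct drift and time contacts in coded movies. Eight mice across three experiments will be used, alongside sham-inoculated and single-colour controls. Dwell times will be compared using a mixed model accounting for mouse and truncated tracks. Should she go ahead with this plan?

This comparison depends on knowing which cell an NK cell is touching, so I am working through what could distort either identity or timing. Thirty-second sampling will miss very brief encounters, but should resolve contacts lasting minutes. Slicing removes blood flow, yet warm, oxygenated perfusion supports motility, and both target populations share those conditions. Drift, spectral bleed-through and truncated tracks are already addressed.

Identity is less secure. Neutrophils are generally brighter than monocytes in LysM-EGFP mice, but the reporter also labels macrophages. After 48 hours of Listeria infection, foci may contain immature and dying neutrophils, recruited monocytes and resident phagocytes with overlapping fluorescence. An intermediate cell is therefore not necessarily an inflammatory monocyte.

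Crowding makes this worse. A monocyte pressed against bright neutrophils can inherit their signal during segmentation, while a partly sampled neutrophil can look dim. Depth correction compensates for attenuation, but cannot remove biological overlap or separate touching green cells. Sham spleens lack these foci, and single-colour controls test channel separation rather than cell identity.

These errors need not simply weaken a real difference. If NK cells linger beside stationary macrophages counted as monocytes, the analysis could create the very preference she is seeking. Flow cytometry could reveal overlapping brightness, but would not identify the partners in her movies. Labelling live slices with antibodies might alter cell behaviour, so I favour checking identity after imaging.

I am fairly confident that misclassification is a serious risk, although I cannot tell its size. Before committing all eight mice, she should fix a few infected slices immediately after imaging, stain for Ly6G and Ly6C in separable channels, and register them to the final frames. She should proceed with brightness-based classes only in regions and intensity ranges where they reliably distinguish Ly6G-positive neutrophils from Ly6C-high, Ly6G-negative monocytes.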